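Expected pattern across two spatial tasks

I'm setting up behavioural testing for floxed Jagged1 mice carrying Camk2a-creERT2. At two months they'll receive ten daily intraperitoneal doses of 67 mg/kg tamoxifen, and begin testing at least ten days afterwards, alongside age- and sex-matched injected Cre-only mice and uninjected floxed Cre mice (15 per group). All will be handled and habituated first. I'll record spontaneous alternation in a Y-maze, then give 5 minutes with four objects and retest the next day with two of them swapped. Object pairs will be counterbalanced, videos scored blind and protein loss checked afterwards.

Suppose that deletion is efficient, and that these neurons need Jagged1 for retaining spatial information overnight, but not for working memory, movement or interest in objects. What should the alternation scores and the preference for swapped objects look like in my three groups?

All three groups should alternate similarly, at roughly 60–70%, above the 50% chance level. Both control groups should favour the swapped objects, while the knockouts should split their time about equally between swapped and unmoved objects, with normal total exploration.

Alternation needs only memory of the last few arm visits, which you assume is spared. Noticing the swap requires retaining the object positions overnight, which the knockouts cannot do normally.

Lingering tamoxifen effects would not explain this pattern. The Cre-only mice receive the same doses and at least ten days of recovery, so any residual effect is shared with the knockouts and would show up against the uninjected group.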